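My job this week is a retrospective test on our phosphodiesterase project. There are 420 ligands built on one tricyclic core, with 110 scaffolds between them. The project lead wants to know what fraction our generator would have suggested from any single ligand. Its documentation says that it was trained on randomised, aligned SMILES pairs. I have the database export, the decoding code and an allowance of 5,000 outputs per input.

These outputs are written token by token, by a model whose training targets often began exactly like their sources. It probably copies early atoms and saves its changes for later. If my exported strings start in a side group, the tricycle is exposed, and any output that loses it cannot match our scaffolds.

So my main task is getting the tricycle to the front, which may improve recall severalfold. I will permute atoms with RenumberAtoms, write with canonical=False, and check the core match against _smilesAtomOutputOrder. Rooting alone could stray into a branch. For each ligand I will keep one string that opens in the core and finishes it earliest.

Forcing those opening tokens during decoding should help a bit further, as long as the variable sites stay free. I will sample at temperature 1.2 and average the fraction of the other 109 Bemis–Murcko scaffolds recovered per ligand.

This behaviour is not firmly established. Before committing, I want a small run to show better core retention and recall than canonical or randomly rooted strings give.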